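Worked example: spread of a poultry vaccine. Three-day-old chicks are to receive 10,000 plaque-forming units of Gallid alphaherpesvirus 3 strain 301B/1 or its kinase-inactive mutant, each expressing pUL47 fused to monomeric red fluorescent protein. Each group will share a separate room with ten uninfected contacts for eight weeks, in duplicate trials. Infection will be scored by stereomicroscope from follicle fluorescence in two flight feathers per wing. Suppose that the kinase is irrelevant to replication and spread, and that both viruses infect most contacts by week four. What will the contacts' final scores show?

The score depends on virus reaching the feather follicles and making enough tagged protein to be seen, so a recently infected bird can read negative. For that to spoil the final scores, the delay would have to last about a month or the signal would have to be very faint. Neither is likely. These viruses generally reach the follicles within roughly two weeks, and most contacts here have at least four weeks between infection and the end of the trial. The follicle epithelium is also where the virus replicates fully and is shed, and where the tegument protein pUL47 is abundant. Sampling four feathers allows for patchy infection, and both viruses carry the same tag.

Most contacts in both groups will therefore show red fluorescent follicles by week eight, in similar proportions and in both trials. An occasional bird infected late may be missed, with no bias towards either virus. The scores will correctly show that the kinase-inactive mutant spreads like its parent.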